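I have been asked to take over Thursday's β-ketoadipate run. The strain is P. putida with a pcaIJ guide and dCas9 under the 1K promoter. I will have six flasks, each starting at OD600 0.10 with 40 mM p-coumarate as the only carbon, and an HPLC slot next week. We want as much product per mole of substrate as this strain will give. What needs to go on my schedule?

I need a separate visit for the IPTG. Adding it while inoculating would be convenient, but I would get more cells and less product. Early exponential induction gives the better yield and the lower minimum growth rate.

Lag-phase induction might let poorly repressed cells take over. That is only a guess, and my schedule doesn't depend on it.

If I inoculate at 6 p.m., growth should begin around 8 a.m. I'll come in early, watch for OD 0.12, add IPTG to 0.25 mM then, and harvest once the p-coumarate is used up.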